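An embryologist who sees more stained bridges between germ cells in older mouse ovaries would naturally assume that more bridges have formed. But the usual marker, TEX14, builds up only after a bridge exists. Many early bridges go unstained, and their maturation passes for an increase in number.

Biochemists can be fooled in reverse. After one oxidising treatment, the enzyme PTEN fades from antibody blots, probably because the patch that the antibody grips is masked. The protein is still there. In both cases, a change of form is read as a change of amount.

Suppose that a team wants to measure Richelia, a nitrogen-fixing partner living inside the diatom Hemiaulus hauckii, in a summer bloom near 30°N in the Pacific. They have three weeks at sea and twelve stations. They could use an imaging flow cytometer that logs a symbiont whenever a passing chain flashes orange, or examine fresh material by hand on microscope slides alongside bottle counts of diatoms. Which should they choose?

The automated option defines its quarry by a single signal, and whatever exists without that signal is recorded as missing. The orange flash is this survey's TEX14 or antibody. Symbionts that don't produce it would leave the team reporting a bloom of empty diatoms.

There is good reason to fear that. In these blooms Richelia can fluoresce only red, like its host's chloroplasts, for reasons unknown. On conventional membrane filters it can be invisible even when over 99% of hosts carry it. A cytometer avoids the membrane's optical interference, so its failure is only a suspicion, but its orange rule would need testing against the microscope.

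The team should choose the slides, and go further than looking at intact cells. They should count live, gently netted diatoms on glass, press the coverslip to crush them slightly, and tease out the contents. Under optics that pass red, any filament ending in a heterocyst, the specialised nitrogen-fixing cell, counts. Average heterocysts per diatom scored, multiplied by diatoms per litre of bottle water, gives the abundance.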